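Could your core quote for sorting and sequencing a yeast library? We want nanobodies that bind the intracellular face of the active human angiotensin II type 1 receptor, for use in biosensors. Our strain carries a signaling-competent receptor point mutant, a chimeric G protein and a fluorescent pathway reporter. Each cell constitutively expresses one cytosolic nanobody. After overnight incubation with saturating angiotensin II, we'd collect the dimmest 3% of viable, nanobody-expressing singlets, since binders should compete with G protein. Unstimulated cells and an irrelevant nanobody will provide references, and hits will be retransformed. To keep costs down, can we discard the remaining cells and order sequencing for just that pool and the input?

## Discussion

Discarding the other cells is safe only if useful binders reliably lower the reporter. Dim cells will include pathway mutants and cells that have lost the receptor, but retransformation should remove those. Gating on viable, expressing singlets handles much of the remaining background. Neither step can recover a binder that landed outside your gate.

So would a binder necessarily be dim? A nanobody occupying the G protein cavity should compete, provided it is abundant enough. However, yours are present throughout receptor synthesis and the overnight incubation. Human GPCRs often fold and traffic inefficiently in yeast, and a signaling-competent mutant is not necessarily well expressed at the surface. A cytosolic binder could stabilize the receptor or reduce its turnover, increasing the functional pool. If it exchanges readily, or binds beside the G protein site, that gain could outweigh competition and make the cell brighter.

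Saturating angiotensin II does not exclude this, because occupying every available receptor does not mean the reporter is at its ceiling. Your irrelevant nanobody sets the baseline but cannot tell you which way true binders move. And a binder that leaves signaling intact could be especially useful as a biosensor.

I can't say that most binders will be bright, but I think the risk of losing good ones is substantial enough that I would not sequence only the dim pool. Let us quote for the input, the dimmest 3% and the brightest 3%, collected in the same sort, which adds one tube and one sequencing library. Then test retransformed hits from both tails for agonist-dependent receptor binding with a direct assay, since neither reporter shift establishes recognition of the active state.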